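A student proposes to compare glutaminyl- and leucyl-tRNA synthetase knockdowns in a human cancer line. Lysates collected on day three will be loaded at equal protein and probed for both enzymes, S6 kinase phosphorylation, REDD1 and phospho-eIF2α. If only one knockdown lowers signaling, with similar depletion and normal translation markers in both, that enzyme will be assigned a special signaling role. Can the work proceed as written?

The argument rests on concentrations testifying to a rate of manufacture. Yet anything continually made and consumed can stay plentiful because it is being used up more slowly. In hydroxyurea-treated *Sulfolobus* microbes, for example, most DNA building blocks become more abundant relative to those of RNA, probably because replication draws on them less.

Here the consumable is REDD1, and its persistence need not mean continued synthesis. Phospho-eIF2α reports a single inhibitory route, and equal loading conceals proteome-wide losses. Although the reason for the markers' failure is undetermined, they can look normal both when glutaminyl depletion lowers synthesis by about 70% and when leucyl depletion spares it. Unequal translation could thus be mistaken for a special role.

The proposal needs a synthesis measurement for each target. On day three, label for two hours with [³⁵S]methionine/cysteine and count acid-precipitable radioactivity per cell. Obtain background by adding 100 µM cycloheximide 30 minutes before labeling, then calculate (knockdown − background)/(non-targeting − background). Where synthesis is reduced, bracket the loss with three days of titrated cycloheximide, replaced daily, and corroborate with lactimidomycin. General inhibition becomes an unlikely explanation only if these treatments fail to reproduce the signaling change.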